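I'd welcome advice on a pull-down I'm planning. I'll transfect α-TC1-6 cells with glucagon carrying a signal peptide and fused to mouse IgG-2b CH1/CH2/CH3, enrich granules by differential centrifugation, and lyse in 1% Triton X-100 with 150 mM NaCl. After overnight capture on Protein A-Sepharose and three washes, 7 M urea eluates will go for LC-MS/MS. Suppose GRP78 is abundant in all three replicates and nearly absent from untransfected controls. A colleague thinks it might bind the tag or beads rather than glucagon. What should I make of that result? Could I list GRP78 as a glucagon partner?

GRP78, also called BiP, is the endoplasmic reticulum chaperone that holds unassembled antibody heavy chains. It does so by binding the CH1 domain, which stays unfolded until it pairs with a light chain. Your fusion includes CH1, its signal peptide sends it into the ER, and α-TC1-6 cells make no light chain. The tag should therefore bind GRP78 strongly whether or not glucagon is attached. Differential centrifugation will leave some ER in the granule fraction, and the complex can readily survive Triton and 150 mM salt.

The untransfected control answers only half of your colleague's question. Near absence of GRP78 there argues against binding to the beads, but those cells contain no tag. Three consistent replicates would be expected from tag binding too.

So you could not list GRP78 as a glucagon partner on this result. It most likely reflects binding to CH1, although an additional interaction with glucagon remains possible.

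Run the same signal peptide and CH1/CH2/CH3 without glucagon, at similar expression, and compare GRP78 per amount of recovered bait. Because CH1 could swamp any glucagon-specific contribution, it would be better still to rebuild both constructs with only hinge, CH2 and CH3, which retains Protein A binding. Clear enrichment over that tag-only control, supported by co-immunoprecipitation with endogenous glucagon or proglucagon, would justify listing it.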